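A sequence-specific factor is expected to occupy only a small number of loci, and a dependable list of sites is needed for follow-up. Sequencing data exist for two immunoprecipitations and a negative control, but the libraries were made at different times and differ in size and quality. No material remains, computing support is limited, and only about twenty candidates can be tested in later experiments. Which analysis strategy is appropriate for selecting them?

I would call peaks on each immunoprecipitation separately against the control, then rank the sites supported by both and inspect the best by eye. Pooling at the outset would let the larger or noisier library dominate, and with so few true sites, a careful shortlist matters more than a precise significance threshold.

Process all three libraries identically, removing duplicates, poorly mapped reads (mapping quality below about 20 to 30) and blacklisted regions where a list exists. Compare the usable read counts, and don't automatically downsample everything to the weakest library. Run MACS2 or MACS3 in narrow peak mode with the correct genome size and a q-value of 0.05. Sparse peaks can defeat its fragment model, so use the actual fragments for paired-end data, or --nomodel with --extsize set to the insert size, often about 200 bp. A laptop or public Galaxy server is sufficient.

If an immunoprecipitation is roughly ten or more times deeper than the control, MACS2's scaling may lose real sites. This is not established generally, so also call about five random subsets near the control's depth, drawn before duplicate removal. If they consistently give more peaks, use their recurring sites for that library. To check completeness, recall them with -p 0.001 --scale-to large and look for sites consistently passing an irreproducible discovery rate (IDR) of 0.01 between pairs. Subsets share their library's artifacts, so still compare both immunoprecipitations.

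Keep peaks whose summits agree within about 100 bp, and order them by the worse of their two ranks. If one library is much weaker, discover sites in the better one and require only local enrichment in the other, for example at a relaxed p-value of 0.01. If it shows nothing even at the strongest or known sites, set it aside and treat the list as unreplicated. IDR is a good alternative for comparable replicates, but it needs long, relaxed lists and can be unstable with only a few peaks.

View the top fifty in IGV alongside the control. Favour compact peaks built from many distinct fragments, with forward and reverse reads flanking the summit. Reject single-position stacks and peaks shared with the control, and distrust repeats and very highly transcribed genes. If the control is shallow, also compare against the surrounding background. A motif near the summit adds confidence, but should not be compulsory.

Test about fifteen of the strongest candidates, three plausible borderline ones and two unbound regions, including a known target if one exists. If only eight sites are convincing, don't fill the list with noise.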